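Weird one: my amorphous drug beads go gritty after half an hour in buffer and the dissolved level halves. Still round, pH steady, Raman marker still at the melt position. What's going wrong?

They're most likely crystallising, which pulls the dissolved level down and can leave the beads round. Your marker can't exclude this, because another polymorph can share the melt's band position. Raman may also be seeing mostly an amorphous core under a crystalline shell.

1. Crush a gritty bead between crossed polarisers and look for a bright rim or interior, using a fresh bead for comparison.
2. Run powder diffraction and full-range Raman on the wet grit, since drying could hide a hydrate. Compare with melt and crystal references. If it matches no known form, suspect another polymorph or hydrate. If the drug ionises, also suspect a buffer salt and try another buffer at the same pH.
3. Next run, predissolve 0.1 to 1 mg/mL HPMC or PVP and sample every five minutes. If polymer isn't acceptable, use fresh beads and finish before the drop begins.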